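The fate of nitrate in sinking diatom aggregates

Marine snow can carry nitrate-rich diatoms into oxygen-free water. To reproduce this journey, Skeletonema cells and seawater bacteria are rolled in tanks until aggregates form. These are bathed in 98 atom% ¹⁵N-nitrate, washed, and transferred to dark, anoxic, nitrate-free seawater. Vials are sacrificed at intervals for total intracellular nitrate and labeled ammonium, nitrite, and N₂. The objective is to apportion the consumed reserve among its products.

Such data arise as cells draw on a mixture of newly acquired tracer and nitrate stored during growth. The NOx analyzer records the loss of both, whereas excess ¹⁵N in products comes from the tracer alone. Comparing the two directly can understate yields two- to threefold. Washing leaves the older nitrate in place, and even prior starvation may leave the reloaded store only about half labeled. These magnitudes rest on limited evidence, so each batch needs its own measurement.

1. Collect at least three replicates after washing, just as incubation starts. Extract them by repeated freezing and thawing, and subtract the nitrate contributed by adhering water.

2. Determine total nitrate and ¹⁵N-nitrate in the same extracts. For the isotope assay, remove existing nitrite, reduce nitrate to nitrite with cadmium, generate N₂ with sulfamic acid, and analyze it by isotope ratio mass spectrometry.

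3. Calculate f = ¹⁵N-nitrate / total nitrate. This number scales the entire budget.

4. For each product, calculate yield = increase in excess ¹⁵N / (f × decrease in total stored nitrate). Count gas as excess ²⁹N₂ plus twice excess ³⁰N₂, and propagate the uncertainty in f.

5. Verify that f remains constant, either by excluding uptake of external nitrate or by measuring f repeatedly. Confirm that products rise while the store declines.

6. Add the corrected yields. A sum significantly above 100% signals a faulty measurement or assumption. Only a remaining deficit warrants an explanation such as leakage or assimilation. Bacteria can make nitrite and N₂ major products, so measure both directly.

If f was overlooked, analyze frozen time-zero aggregates. If none exist, present yields based on tracer enrichment as lower bounds, show how they vary over plausible values of f, and treat unlabeled product as the first candidate for any gap.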